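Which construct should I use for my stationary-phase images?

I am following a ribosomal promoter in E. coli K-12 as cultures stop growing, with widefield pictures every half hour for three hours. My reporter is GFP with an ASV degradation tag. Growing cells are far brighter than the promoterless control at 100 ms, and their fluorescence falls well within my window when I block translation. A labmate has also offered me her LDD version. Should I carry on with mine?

Yes, carry on with ASV. The reason to switch arises when the tag removes so much reporter that growing cells can barely be seen. That happens with single-copy mNeonGreen in Streptococcus pyogenes, where LDD preserves visibility and still decays over hours.

Your E. coli cells are already far brighter than the control, and the signal fades quickly enough. LDD is generally close to stable in E. coli, so it would only obscure shutdown. Take your images as planned, subtract background, and compare the decline with translation-blocked cells.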